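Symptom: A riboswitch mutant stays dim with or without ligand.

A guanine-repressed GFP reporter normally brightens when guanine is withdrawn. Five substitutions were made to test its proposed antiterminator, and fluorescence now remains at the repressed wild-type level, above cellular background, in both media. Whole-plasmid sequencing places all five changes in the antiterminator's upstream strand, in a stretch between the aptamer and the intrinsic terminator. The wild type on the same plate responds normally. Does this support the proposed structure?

This pattern arises when the antiterminator can no longer compete, so the terminator forms and stops transcription whether or not ligand is bound.

Such experiments need extra care when the antiterminator is broken by flipping base pairs within the terminator stem. As few as four flips near the loop can cause leakage despite intact pairing, GC content, and U-tract, although that threshold is based on one terminator. Those designs call for adding flips singly from each end and testing each terminator without the aptamer.

Here, all five substitutions lie outside the terminator. Its hairpin and U-tract are the native ones, so there is no altered terminator to validate, and neither a flip series nor aptamer deletions are needed.

Proceed with the ordinary comparison. Normalize fluorescence to cell density, subtract the value for reporter-free cells, and divide the signal without guanine by the signal with guanine for each construct. Report the levels and ratios with their replicate variation. A mutant ratio near one, at the repressed wild-type level, supports the conclusion that the proposed antiterminator is required for expression.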